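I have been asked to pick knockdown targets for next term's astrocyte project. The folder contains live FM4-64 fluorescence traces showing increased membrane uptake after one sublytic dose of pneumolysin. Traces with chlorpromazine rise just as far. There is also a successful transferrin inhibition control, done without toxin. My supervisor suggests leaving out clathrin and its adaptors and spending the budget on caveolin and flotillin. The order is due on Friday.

Dropping clathrin rests entirely on that failed block, and nothing here tells me whether cells survived both agents intact. Chlorpromazine can make an otherwise tolerated pneumolysin dose damaging. Leakage or repair might then keep fluorescence high despite inhibition. The evidence is narrow and the mechanism unsettled, so I need a check in our astrocytes before ordering.

I will dilute the toxin stepwise well below our dose, running vehicle, drug, toxin and both each time. In matched dishes, I will count propidium iodide-positive cells over total cells during uptake. I need doses with clear stimulation, under roughly 5% positives, and no extra damage from the drug.

At those doses I will calculate F(t)/F(0), divide by the corresponding toxin-free trace, and compare areas within each experiment. The combination gets drug alone as its denominator.

If inhibition emerges, clathrin stays on the order. If no dose is usable, I will switch inhibitors. If intact cells still show no block, I will seek agreement from unrelated perturbations. Without an answer by Friday, I will keep clathrin in.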